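When you image green and red indicators with alternating LEDs, one camera and a multiband emission filter, each frame collects fluorescence from everything its LED excites. The usual approach treats the red frames as clean because green indicators barely absorb at 565 nm. However, the Thorlabs SOLIS-565C LED has a secondary peak near 425 nm that can leak through a 560/14 excitation filter. Whether enough gets through to matter is not established. If it does, green fluorescence would enter the red frames, where it could dilute red ΔF/F, inflate correlations between channels and bias unmixing.

With this or a similar LED, a 450-nm longpass filter in the excitation path is one cheap precaution. It is unnecessary when no violet light reaches the specimen, as with a clean laser line or verified blocking optics.

In a 470/565-nm system fitted with this longpass, crosstalk runs mainly from red into green. The 565-nm LED barely excites purified EGFP, whereas the 470-nm LED directly excites purified mApple, which the longpass cannot prevent. At typical settings, estimates from these proteins put several percent of a related red sensor's fluorescence in the green frames, and under one percent of the green sensor's in the red frames. Red-into-green crosstalk rises with the ratio of 470-nm to 565-nm energy (power × exposure).

To calibrate both directions, image each purified protein and a buffer blank at your working powers and exposures. The crosstalk ratio C is the protein's blank-subtracted signal under the other LED divided by that under its own.

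If red contamination is appreciable beside your green signal, one correction is F470(corrected) = F470 − C(red) × F565, applied before computing ΔF/F. A negative dip in the channels' cross-correlation at zero lag suggests overcorrection. Subtraction adds noise, so skip it when contamination is small.

Both this correction and your interpretation of the red channel assume clean red frames. Image a green-only specimen and a matched blank under both LEDs, then scale the blank-subtracted 565-nm signal to your experiment's green brightness. If it is negligible beside your red signal, red frames from that configuration need no unmixing, even without a longpass. Otherwise, compare with and without the longpass. A drop beyond ordinary transmission loss reveals the violet leak, while no such drop points to direct excitation or a poorly matched blank.

When setting up, fit the longpass and run the green-only control at your usual settings.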